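At 2 mM phosphate, the carriers in mouse jejunum are saturated. They nevertheless keep working, so attributing all absorption to diffusion between cells exaggerates the gut's leakiness. At much higher concentrations, diffusion dominates and can be studied almost alone.

Fluorescent voltage sensors also give a mixed reading. Sensor in internal compartments, probably acidic ones, adds light unrelated to surface voltage, so only membrane pixels should be measured. Both methods become informative once the unwanted contribution is made small.

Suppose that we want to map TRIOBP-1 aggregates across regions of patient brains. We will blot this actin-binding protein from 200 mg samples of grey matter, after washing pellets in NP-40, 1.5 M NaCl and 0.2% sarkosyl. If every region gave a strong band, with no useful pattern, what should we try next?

A target that normally adheres to a large scaffold brings its own background, and a scarce component is easily buried in such a sum. Actin-bound TRIOBP-1 probably acts like the carrier flux or internal fluorescence, making unaffected regions look laden with aggregates.

The mild pellet may principally reflect functional protein. Evidence is limited, but it can even drop by half where aggregates occur more often.

Next, try cold sequential extraction with 0.5% Triton, 1.6 M sucrose, overnight 1 M NaCl with DNase, and 0.5% sarkosyl twice. Accept the preparation only if it eliminates detectable actin and preserves a known aggregate. Then redraw the map, scoring faint bands blind as present or absent.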